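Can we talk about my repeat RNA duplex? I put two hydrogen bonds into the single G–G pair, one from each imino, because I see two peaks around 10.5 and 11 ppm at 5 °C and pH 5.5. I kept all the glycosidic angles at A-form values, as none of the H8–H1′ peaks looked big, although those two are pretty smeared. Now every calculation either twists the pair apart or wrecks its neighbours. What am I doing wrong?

You're most likely forcing an impossible geometry. A G–G pair in an RNA duplex usually has one syn and one anti guanine. The anti base donates from its imino and amino groups to the syn base's O6 and N7, respectively, leaving the other imino unpaired.

Two peaks don't establish two bonded iminos, since unpaired iminos often survive at 5 °C and pH 5.5. The guanines are probably also swapping roles, which would smear the H8 signals and hide the strong syn NOE.

Here is what I'd do:

- Remove the mismatch hydrogen bonds, both glycosidic restraints and distances from smeared peaks. Loosen the local backbone, allowing trans alpha and gamma at the syn residue. If the neighbours recover, those restraints were the problem.
- Run syn/anti and anti/syn separately, with chi around 60 ± 40° for syn and −160 ± 40° for anti. Start with the base already flipped, since it may not turn during refinement.
- Record spectra from 5 to 40 °C, then a 50 ms NOESY where the H8 signals are sharpest. Compare volumes rather than heights. A syn H8–H1′ peak rivals cytosine H5–H6, while rapid swapping gives two intermediate values.
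- Trap one orientation with N1-methylguanosine, which cannot donate an imino bond and so takes the syn position. Look for its C8 about 4 ppm downfield of anti values in a 13C HSQC. If you've trapped an existing state, the syn imino should vanish while the others barely move. Alternatively, substitute 8-bromoguanosine at each position in turn to favour syn, and look for sharper neighbours.

Add the Hoogsteen hydrogen bonds to the final calculation once the shifts and NOEs support them. If the pair does swap, present two models, because one structure cannot satisfy the averaged restraints.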